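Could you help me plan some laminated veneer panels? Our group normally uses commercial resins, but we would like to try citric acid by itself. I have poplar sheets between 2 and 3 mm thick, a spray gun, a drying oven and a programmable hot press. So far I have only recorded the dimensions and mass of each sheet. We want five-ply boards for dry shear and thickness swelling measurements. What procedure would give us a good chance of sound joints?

The decision that matters most is to give every joint one sprayed surface and one untreated surface. If you usually spread resin on both, drop that habit here, because two equally acid-coated poplar faces are prone to severe delamination. Bonding relies on esterification of lignin and carbohydrates in closely touching wood. A second coating might hinder contact, add steam or degrade the surface, although none of those explanations is established.

1. Pick your smoothest, least dense sheets, as they absorb more evenly.
2. Prepare 50% citric acid in water. Multiply the face area in square metres by 134 to get the grams of solution per joint, equivalent to about 67 g/m² of acid.
3. Number the sheets from the bottom and spray that amount on top of numbers one to four. Protect all undersides and the whole of number five from drift.
4. Label the sprayed sides and dry the veneers for six hours at 60 °C.
5. Assemble them with the labels upward and the grain parallel, finishing with number five.
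6. With the platens at 180 °C, hold 1.5 MPa for 5 minutes and 3.0 MPa for 10. Step down to 1.5 MPa and then 0.5 MPa, for 2.5 minutes each.
7. Examine sawn edges for gaps and check that dry shear reaches 1 N/mm². Dark brown joints are normal. If one opens, look for an inverted sheet or overspray before increasing the dose.

Expect density to rise by about a quarter, and thickness to swell by roughly a tenth after a day in water. Wet strength needs separate testing.

The recipe is not optimised, and the evidence against coating both sides is qualitative. To learn whether placement or quantity matters on your stock, make replicates with a full dose on one face, half on each and a full dose on each, holding drying and pressing constant.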